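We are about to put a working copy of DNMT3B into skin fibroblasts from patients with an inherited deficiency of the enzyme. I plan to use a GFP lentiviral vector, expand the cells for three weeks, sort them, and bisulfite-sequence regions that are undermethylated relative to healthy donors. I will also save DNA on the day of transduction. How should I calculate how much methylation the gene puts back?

Subtract the methylation of empty-vector cells grown for the same three weeks. In Dnmt3b-null mouse marrow, two weeks of culture with empty vector alone leaves hypomethylated regions more methylated than in fresh marrow, so a before-and-after difference can flatter an inactive construct. That drift is untested in human fibroblasts, so your baseline needs measuring.

Split each patient's cells between the DNMT3B vector and its empty backbone, passage them alike, sort them together, and score identical regions. Keep the saved DNA as a reference, and report DNMT3B minus empty vector for each patient.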